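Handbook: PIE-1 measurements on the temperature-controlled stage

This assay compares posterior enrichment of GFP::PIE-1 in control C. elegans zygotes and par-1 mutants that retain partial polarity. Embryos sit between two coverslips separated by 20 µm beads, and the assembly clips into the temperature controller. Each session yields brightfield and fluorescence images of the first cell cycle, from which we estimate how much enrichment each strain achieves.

1. Equilibrate the stage before dissecting, then assemble promptly and note the closing time. These beads are thinner than embryos, so closing starts compression.
2. Stage immediately in brightfield. **Keep only zygotes already at maternal pronuclear migration or beyond at closing**, up to nuclear envelope breakdown. These have polarized undisturbed, whereas merely having two pronuclei does not show that.
3. Replace younger or ambiguous embryos by dissecting again. Waiting would let them polarize under pressure, which can make weak mutants variable.
4. Select all strains this way before viewing GFP. Identical chambers alone are insufficient, because controls generally tolerate pressure that mutants may not.
5. Image midplanes at envelope breakdown, since enrichment changes with stage. Divide posterior by anterior intensity after subtracting untagged-embryo background from each.
6. Graph enrichment against stage at closing. If the youngest accepted mutants differ, set a later cutoff throughout and repeat.

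This precaution derives from one par-1 allele. To check another, compare the average and scatter of embryos enclosed early and late, all measured at breakdown.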